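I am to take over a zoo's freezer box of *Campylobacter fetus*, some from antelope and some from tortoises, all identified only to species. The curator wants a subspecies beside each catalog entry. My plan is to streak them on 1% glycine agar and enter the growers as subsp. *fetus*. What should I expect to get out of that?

I should expect provisional names at best. Among mammalian isolates, subsp. *venerealis*, biovar intermedius included, can grow on 1% glycine, so an antelope grower could be either subspecies. I can't predict how many would fool me, because the evidence is sparse. For the tortoise isolates, I can only treat that mammalian finding as a risk. Reptiles also carry their own lineage, so those need sequencing.

For the antelope isolates, I want a PCR for ISCfe1, which points to *venerealis*, just as I would for a bovine reproductive isolate.

What if I only get plates? Then I first need genotyped strains of both subspecies, especially intermedius, on my own agar at 0, 1.0, 1.1, 1.2 and 1.5% glycine. I'll use duplicates and equal inocula, and read them blind. Requiring growth above 1.1% for *fetus* is my first rule to try, though it isn't proven better. The cutoff belongs wherever my controls separate, and overlap or mismatched duplicates will mean "undetermined."

I'll request the genetic work and mark any plate-based entries as presumptive.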